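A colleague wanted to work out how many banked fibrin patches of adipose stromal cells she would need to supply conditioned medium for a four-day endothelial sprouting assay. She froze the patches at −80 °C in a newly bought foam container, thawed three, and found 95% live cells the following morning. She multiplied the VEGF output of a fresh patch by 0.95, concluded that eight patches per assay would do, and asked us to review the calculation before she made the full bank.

The estimate assumes that each surviving cell secretes like a fresh one. Freezing injury can leave next-day staining intact while growth stalls and secretion falls severalfold, so eight patches could be far too few.

Settle the freezing first, since containers with identical ratings can differ about threefold in cooling time. Put a logging probe in a vial of freezing medium, fill the other slots as planned, and record about four runs. The fall from −10 to −40 °C should take roughly 30 minutes. If it is much quicker, add insulation or thermal mass, or swap containers, and record again. Then keep the load, starting temperature and shelf position fixed.

Next, freeze pilot patches and compare them with unfrozen batchmates at 24 and 96 hours for dead fraction, total cells and VEGF. Calculate patches needed as VEGF required divided by VEGF per thawed patch over the intended collection period. Even well-frozen patches may secrete less than fresh ones, and the evidence is too thin to supply a general correction factor.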